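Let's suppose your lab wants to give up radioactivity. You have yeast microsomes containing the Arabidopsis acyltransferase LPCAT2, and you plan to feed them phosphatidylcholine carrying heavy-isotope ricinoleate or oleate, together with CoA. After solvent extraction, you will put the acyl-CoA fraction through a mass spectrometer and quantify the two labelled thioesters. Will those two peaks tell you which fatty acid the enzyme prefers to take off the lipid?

They will point you to the wrong one, however good the instrument is. In these microsomes, released oleate is recovered mainly as acyl-CoA. Nearly all released ricinoleate turns up as free acid, and adding unlabelled oleoyl-CoA as a trap doesn't prevent that. The likely explanation is that yeast thioesterases cut ricinoleoyl-CoA after it forms. Now, where does a free fatty acid go during extraction? It goes into the chloroform, which you weren't going to inject. You would see a tiny peak for the group that actually leaves the lipid several times faster.

So make two measurements on every tube. Quantify each labelled acyl-CoA from the aqueous phase and protein. Then quantify each labelled free acid from the chloroform, separated from the unreacted phosphatidylcholine. Calibrate both in nanomoles, because peak areas of different compounds can't simply be added. Do the same with empty-vector microsomes and subtract that background.

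For each acyl group, release equals acyl-CoA plus free acid. Those two totals are the numbers you compare.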